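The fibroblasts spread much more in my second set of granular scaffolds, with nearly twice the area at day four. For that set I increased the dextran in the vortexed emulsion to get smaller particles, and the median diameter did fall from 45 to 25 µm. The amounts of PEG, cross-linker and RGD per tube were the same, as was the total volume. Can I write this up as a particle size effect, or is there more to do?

Not yet, because the extra dextran may have changed the particles' stiffness or RGD content as well as their size, and both affect fibroblast spreading. If you cured straight after vortexing, polymer content is probably similar, since mixing seems to partly homogenize the phases and your overall PEG was unchanged. But more dextran raises the ratio of dextran-rich to PEG-rich volume, which can make beads softer, possibly by drawing cross-linker away. A long wait before curing can make them denser, so check that the timing matched.

I'd do the following, in this order.

1. Compare the beads you already have. Measure dry mass per packed volume after thorough washing, including a water rinse to remove salt, and indent individual beads in PBS if you can, since equal dry mass doesn't guarantee equal stiffness. Scaffold rheology won't settle it, since that also depends on size and packing.

2. Vary size within one batch, which is the decisive experiment. Split the original recipe with 20, 30, 40 and 70 µm strainers to get fractions near 25 and 45 µm. If the small fraction is scarce, mix harder with the same recipe.

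3. Compare the two recipes at matched size. The 30 to 40 µm fraction of each will show whether formulation matters by itself.

4. Run these groups together, with the same cell passage, serum lot, seeding density and packing spin. Use at least three independent bead batches, cured after the same short delay, and treat those as your replicates. Image the pores with high molecular weight fluorescent dextran too, since smaller pores may be how size acts.

If the small fraction still gives more spreading and the size-matched recipes look alike, you have a good case for a size effect. If the difference follows the recipe, vary RGD at fixed dextran to help separate adhesion from stiffness. Both size and recipe may contribute.

If you must write now, report that the higher-dextran formulation gave smaller particles and greater spreading, and state that stiffness and ligand density weren't independently controlled.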